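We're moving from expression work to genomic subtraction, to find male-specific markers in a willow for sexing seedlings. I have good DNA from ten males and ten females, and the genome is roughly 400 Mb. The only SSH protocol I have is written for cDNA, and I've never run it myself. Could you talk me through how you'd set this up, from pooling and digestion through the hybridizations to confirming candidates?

Check your species' sex system first. Many willows, including Salix viminalis and S. purpurea, are ZW, so you would need female tester and a female-specific marker. Others, such as S. nigra, are XY. If unsure, subtract both ways.

At 400 Mb, SSH reassociation is incomplete and favors repeats, so my first choice would be sequencing each sex pool to 30 to 50-fold coverage and finding sex-specific k-mers. For SSH, skip cDNA synthesis and start with these conditions:

1. Pool equal amounts of RNase-treated DNA by sex, ideally from siblings to reduce unrelated polymorphism.
2. Digest 2 µg per pool to completion with RsaI, check for a smear at roughly 0.1 to 2 kb, and purify. Concentrate the driver to about 300 ng/µl.
3. Ligate two 100 ng tester portions, each to a different adaptor, overnight at 16 °C. Prepare the unsubtracted control as for cDNA, and check by PCR that at least a quarter has ligated.
4. Combine about 15 ng of each tester separately with 450 to 600 ng driver in 4 µl of hybridization mix under oil. Denature for 90 seconds at 98 °C, then hold at 63 to 65 °C for 8 to 12 hours.
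5. Mix both reactions, without reheating them, with 300 ng freshly denatured driver. Hybridize overnight and dilute to 200 µl.
6. Fill in the ends at 75 °C for five minutes with a polymerase needing no heat activation. Run 27 to 30 primary cycles and 10 to 14 nested cycles, then check by qPCR that a shared gene is depleted.
7. Screen a few hundred clones with forward and reverse subtracted probes. Sequence the differential ones and prioritize matches to willow sex-linked regions.
8. Test primers on all twenty individuals, then on 20 to 30 unrelated plants of each sex.

Include an autosomal control amplicon in the final assay, so a failed seedling PCR cannot be scored as the other sex.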